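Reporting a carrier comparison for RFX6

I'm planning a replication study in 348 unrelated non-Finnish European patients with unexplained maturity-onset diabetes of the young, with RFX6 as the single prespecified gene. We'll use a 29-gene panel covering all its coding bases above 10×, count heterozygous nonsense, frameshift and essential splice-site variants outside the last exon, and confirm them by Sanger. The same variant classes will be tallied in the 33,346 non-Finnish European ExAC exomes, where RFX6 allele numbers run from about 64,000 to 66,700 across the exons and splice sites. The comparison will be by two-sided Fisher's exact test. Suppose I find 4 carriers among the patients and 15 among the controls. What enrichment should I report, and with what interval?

The comparison responds to variants that are both present and successfully called. Without any association, the control frequency predicts only about 0.16 carriers among 348 patients, against four observed.

Because the groups were sequenced differently, missed control variants could inflate the enrichment. However, allele numbers of 64,000 to about 66,700 mean that at least 96% of controls were callable throughout. Correcting for that adds less than one carrier. Exome calling may also miss some indels, but erasing the enrichment would require about 380 true control carriers, with 96% overlooked. Even missing a fifth would leave an odds ratio near 21. False patient calls are addressed by Sanger confirmation.

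ExAC may also include people with diabetes, but any resulting excess of carriers would make the estimate conservative.

The report should give carrier frequencies of 1.15% (4/348) and 0.045% (15/33,346). The odds ratio is (4 × 33,331)/(344 × 15), or about 26, with an exact 95% confidence interval of approximately 6 to 82 and a two-sided Fisher P of about 4 × 10⁻⁵. No correction across the 29 genes is needed, since RFX6 alone was prespecified. This supports replication, with the wide interval reflecting only four patient carriers.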